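A purchased powder can hold more than its name declares, and the extras get mistaken for biology. Dried microalgae, for example, can seem far more toxic to cultured cells when ground up unwashed. Something removable, possibly dried salts from cultivation, enters the extract, and a ranking of algae becomes partly a ranking of residues.

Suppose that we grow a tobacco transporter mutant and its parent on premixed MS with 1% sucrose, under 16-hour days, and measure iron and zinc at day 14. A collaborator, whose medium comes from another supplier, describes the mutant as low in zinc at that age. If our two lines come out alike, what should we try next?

Here too, the result rests on powders known only by name, whose unlisted contents could make a real phenotype seem irreproducible. Commercial MS can contain citrate (50 µM in one product), which the standard formula lacks. In Arabidopsis it can lower seedling iron and produce genotype differences in zinc. In tobacco this is only a suspicion. Since a soluble premix can't be washed, test it by rebuilding the medium.

1. Prepare MS from individual salts.
2. Split it and add 0, 50 or 100 µM citrate, all at pH 5.7.
3. Grow both lines on each, and on both premixes, harvesting at one age.
4. Compare mutant-to-parent ratios, and see whether citrate reproduces the collaborator's result.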